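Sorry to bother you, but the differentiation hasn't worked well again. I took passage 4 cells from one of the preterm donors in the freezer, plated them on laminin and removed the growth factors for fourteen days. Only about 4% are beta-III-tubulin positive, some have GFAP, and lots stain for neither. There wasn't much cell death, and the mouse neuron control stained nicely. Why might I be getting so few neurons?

My best bet is that many cells are still progenitors, as human cells often need longer than fourteen days. Alternatively, they may be glia-biased, which is common at preterm ages, or non-neural cells may have taken over.

Stain a spare well for SOX2, nestin, Ki67 and OLIG2. Abundant SOX2 and nestin suggest stalled progenitors, widespread OLIG2 suggests glial bias, and missing SOX2 and OLIG2 warrants checking CD45 and fibronectin for blood-derived or fibroblast-like cells.

Next time, plate your earliest passage at about 50,000 cells/cm² on polyornithine and laminin, in Neurobasal with B27 containing vitamin A and 20 ng/mL BDNF. Give half the wells 10 µM DAPT for the first week to push progenitors to differentiate, and fix at two and four weeks.

If neither time nor DAPT helps, try a younger donor, or sort for CD133 if non-neural cells dominate. If this line came from ventricular lavage fluid, try one grown from the bloody CSF drawn before irrigation, which tends to give more CD133-rich cultures. Whether that means more neurons is uncertain, so differentiate them side by side.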